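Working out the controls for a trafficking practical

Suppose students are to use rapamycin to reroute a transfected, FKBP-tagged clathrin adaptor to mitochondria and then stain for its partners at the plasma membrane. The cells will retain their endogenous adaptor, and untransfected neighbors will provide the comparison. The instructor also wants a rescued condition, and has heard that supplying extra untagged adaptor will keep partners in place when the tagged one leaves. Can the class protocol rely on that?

The first instinct is to add untagged protein and call it a rescue. Consider what that assumes.

A partner's membrane signal reflects the complexes holding it. Predicting that signal from the amount of untagged adaptor assumes that this pool carries on undisturbed when the tagged pool leaves. For Dishevelled in fly wings, the equivalent prediction fails: trapping the tagged form releases Prickle although total untagged protein is unchanged. Abundance therefore cannot guarantee protection. A higher dose is a sensible first attempt, but only a hope until it works in these cells.

Likewise, comparison with neighbors assumes that they are unaffected, yet Prickle release reaches distal untagged cells. Late sampling assumes persistence, yet release after cleavage fades within an hour, and nulls never reveal it. The adaptor need not behave this way, so a pilot must decide.

Reroute quickly, fixing immediately and an hour later. Stain several partners in transfected cells and outward on each side, alongside untreated, rapamycin-only and anchor-without-target coverslips. If partners move, try extra untagged adaptor. Use separate control coverslips if neighbors respond, and teach the condition as a rescue only if partners stay put at both times.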